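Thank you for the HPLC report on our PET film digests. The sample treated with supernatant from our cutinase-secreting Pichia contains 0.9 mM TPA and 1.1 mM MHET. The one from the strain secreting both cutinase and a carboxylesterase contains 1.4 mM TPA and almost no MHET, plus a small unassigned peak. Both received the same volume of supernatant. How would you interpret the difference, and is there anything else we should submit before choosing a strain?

The carboxylesterase appears to be working, but the dual strain's supernatant released less measured product. TPA plus MHET totals 2.0 mM for cutinase alone and about 1.4 mM for the pair, roughly 30% lower. That provisionally favours the cutinase strain, although one sample each is too little to choose on. If the gap repeats, these are the explanations, likeliest first:

1. The dual strain supplies less cutinase. Equal volumes needn't contain equal enzyme, because a second gene can burden secretion, and clones vary in copy number and growth. Screening more clones or weakening esterase expression would address this.
2. The esterase or something else in that supernatant interferes, perhaps by occupying the film surface or binding the cutinase. Even a little esterase can slow digestion early, while clearing inhibitory MHET pays off late, so the ranking could change with time. Adding it after digestion would avoid the interference.
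3. Some product is uncounted. The unknown could be BHET, an oligomer or a medium component, but a small peak is unlikely to hide 0.6 mM.

For the next submission, please send the following, with the film mass, reaction volume, digestion time and final pH for each digest:

1. Send digests from three independent cultures per strain, sampled early and at your usual endpoint, to establish whether the difference is real. Not every pair lags and then catches up, so include 48 and 72 hour samples to check.
2. Include digests matched for cutinase content. Estimate this from a gel, after Endo H treatment if the bands smear, because pNP ester assays would count both enzymes. If the gap closes, secretion explains it.
3. Add a digest containing your usual volume of cutinase supernatant plus dual-strain supernatant, and a control topped up with parent-strain supernatant instead. A lower total in the first points to interference.
4. Provide each supernatant incubated without film, and film in medium alone. These blanks and a BHET standard should help place the unknown.

Quench samples with an equal volume of methanol, spin and freeze them so that MHET hydrolysis doesn't continue in transit.

Choose on total product per mL of culture at your intended harvest time if breakdown is the goal. If you need clean TPA, the dual strain currently leads, but finishing a cutinase digest with a little dual-strain supernatant could give you the full 2.0 mM.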